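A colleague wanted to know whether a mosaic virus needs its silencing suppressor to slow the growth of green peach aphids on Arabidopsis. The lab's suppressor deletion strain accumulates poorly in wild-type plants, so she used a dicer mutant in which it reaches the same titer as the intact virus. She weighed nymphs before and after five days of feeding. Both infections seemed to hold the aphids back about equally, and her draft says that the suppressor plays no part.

That conclusion could dismiss a gene that has a large effect. Aphids stay small when they avoid feeding and also when their food harms them, and the dicer mutation can change which happens. Her two viruses might yield matching weights for different reasons.

She should run mock, intact and deletion treatments in both genotypes and confirm the titers. After weighing, she should move all groups to healthy wild-type plants and compare their subsequent growth rates with those of transferred mocks from the same genotype. She also needs 12-hour electrical penetration graphs from about 15 separate adults per treatment. Less phloem ingestion followed by recovery indicates deterrence, whereas undiminished ingestion without recovery suggests toxicity. Other patterns remain unresolved.

The deciding question is which treatment behaves like intact virus in wild-type plants. If the deletion strain does so once its titer is restored, the suppressor is unnecessary as a trigger, though it may support accumulation. If intact virus acts differently only in the mutant, that points to a latent suppressor activity, which does not explain ordinary infection.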